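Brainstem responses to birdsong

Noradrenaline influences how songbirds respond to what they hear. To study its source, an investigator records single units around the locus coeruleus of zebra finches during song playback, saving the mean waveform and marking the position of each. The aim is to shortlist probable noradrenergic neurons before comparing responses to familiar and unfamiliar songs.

Most people would first select wide or notched spikes. This can admit uniformly slow ordinary spikes and miss smooth noradrenergic ones. Relative trough delay is more informative. Filter consistently, set the main peak upright, and divide the onset-to-trough time by the time from onset to the post-peak zero crossing. In rats, a quotient exceeding about 1.7 flags a candidate, although the evidence is slim and may not transfer to birds. Look for two separate clusters in your own quotients, set a boundary only if they appear, and check positions against tyrosine hydroxylase staining.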